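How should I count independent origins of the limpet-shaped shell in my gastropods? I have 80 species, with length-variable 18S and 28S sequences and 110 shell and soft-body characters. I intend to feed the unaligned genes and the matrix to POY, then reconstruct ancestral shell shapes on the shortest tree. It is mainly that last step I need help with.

Your count depends on the tree, so secure that first. Freely optimized sequences can realign to support morphological lookalikes, even at equal costs, collapsing separate limpet origins into one.

Establish homologous sites from rRNA secondary structure and hold them fixed as prealigned blocks. Submit only the ambiguous segments for optimization, one per fragment, with non-homologous helices kept separate. Search these with morphology, then map shell shape by parsimony and count the gains. Repeat the mapping on a tree from the fixed sites alone, and report any difference in the count.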